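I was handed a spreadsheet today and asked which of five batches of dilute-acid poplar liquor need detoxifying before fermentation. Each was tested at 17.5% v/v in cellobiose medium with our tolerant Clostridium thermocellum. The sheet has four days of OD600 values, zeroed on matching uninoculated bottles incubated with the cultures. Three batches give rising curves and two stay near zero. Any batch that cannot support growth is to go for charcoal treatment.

The usual approach would be to send the two flat batches for treatment, but that assumes each culture stayed the same color as its blank. C. thermocellum, tolerant or wild type, can lighten poplar liquor enough to push OD600 below zero. A bottle without cells cannot track that. My spreadsheet shows turbidity gained minus color lost, so those two batches might support modest growth.

I can accept the strong rises. For the others, I will write "no net OD600 increase; growth unresolved" and do the following.

First, I will read each sterile medium against water. Cells cannot remove more absorbance than was there, so this caps how much signal could be hidden.

Next, I will repeat both batches in replicate, with hydrolysate-free cultures to check the inoculum. I will sample immediately after inoculation and then daily.

The step that matters most is giving every sample its own blank. I will read the mixed sample against water, spin it down, and promptly read the clear supernatant with the same path length and dilution. Cell OD is the first reading minus the second. I need a fresh pair for every bottle at every time, since fading may vary.

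I will put the sterile bottles through the same procedure to catch precipitates. Sterile supernatant minus culture supernatant will also estimate the bias.

I will count a rise in cell OD beyond replicate noise as growth. The evidence for fading is only qualitative and the correction is untested on our liquor, so I will check flat or marginal cultures by washed-pellet protein. Sugar use and acetate production can support the call, measured from time zero because the liquor supplies both.

A batch goes for charcoal if biomass stays flat while the inoculum control grows. I will note that this verdict covers four days, since inhibited cultures can lag for over a week.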